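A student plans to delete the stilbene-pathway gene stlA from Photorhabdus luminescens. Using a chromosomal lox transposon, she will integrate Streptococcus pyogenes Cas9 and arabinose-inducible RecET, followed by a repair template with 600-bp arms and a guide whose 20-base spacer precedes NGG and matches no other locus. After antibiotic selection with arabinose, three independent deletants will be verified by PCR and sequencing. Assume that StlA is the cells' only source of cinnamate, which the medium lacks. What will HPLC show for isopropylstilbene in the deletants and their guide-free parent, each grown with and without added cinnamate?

The route begins with phenylalanine, which StlA deaminates to cinnamate. Cinnamate is activated as its CoA ester, extended, and condensed with a leucine-derived branched precursor to form isopropylstilbene. Deleting stlA removes only the first step, so under the stated assumption no product can form, while the downstream enzymes remain available.

Added cinnamate can enter as the uncharged acid and rejoin the pathway just after the block. Some may be catabolised, and some of the hydrophobic product may stay with the cells or be oxidised to its epoxide. These losses would have to be nearly complete to hide rescue, which is unlikely because the parent faces the same losses and normally accumulates plenty. Extracting whole cultures captures both cell-bound and released product, and reversed-phase HPLC readily separates it from leftover cinnamate.

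Cas9 could also cut a partly matching site. However, close matches beside a suitable PAM are rare in a genome of roughly 5.7 Mb, and an untemplated break usually kills a bacterium or is repaired faithfully. To mislead, secondary mutations would have to disable stilbene production in all three independent deletants. Restoration by cinnamate would itself show that the downstream pathway is intact.

HPLC should therefore show a clear isopropylstilbene peak in the parent under both conditions, possibly larger with cinnamate. All three deletants should show no detectable peak without cinnamate and regain it when supplemented, with the same retention time and UV spectrum as the parent's, although not necessarily the same area.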